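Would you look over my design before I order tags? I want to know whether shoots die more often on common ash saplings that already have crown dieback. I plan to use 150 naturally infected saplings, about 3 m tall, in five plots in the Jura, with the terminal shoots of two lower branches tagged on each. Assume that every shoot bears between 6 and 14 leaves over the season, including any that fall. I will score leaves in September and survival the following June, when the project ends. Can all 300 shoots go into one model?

Yes, put them in one model.

Pooling becomes a problem when a survey of common ash saplings includes very vigorous shoots, those with more than 20 leaves, which are usually collar sprouts on badly damaged trees. On the evidence of a small, unmatched comparison, such shoots have less leaf necrosis and die much less often by the next growing season, so they could make a sick tree's shoots look healthy. Your leafiest shoot has 14 leaves. All of yours are ordinary shoots, and the usual analysis fits them.

1. In summer, score crown dieback on each sapling and class it as having little or no dieback, or as having dieback. This class is your predictor.
2. Tag the two terminal shoots as planned, recording the plot, tree and shoot number.
3. In September, count total leaves, leaves with lesions and leaf scars on each shoot. These describe both the visible disease and the leaves already shed.
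4. In June, score each shoot as living or dead. Enter it as missing if the branch was girdled below the annual shoot, since its fate then says nothing about its own infection.
5. For each crown class, calculate mortality as dead shoots divided by the sum of living and dead shoots.
6. Fit a logistic model of shoot death with crown class and plot as fixed effects. Include a random effect for sapling, because each tree supplies two shoots.
7. Exponentiate the crown class coefficient and its confidence limits to obtain the odds ratio and its interval.

Expect higher mortality on the damaged saplings. Ordinary shoots have about four times the odds of dying on trees with dieback as on trees with little or none. Order the 300 tags, and fit that single model to every shoot scored as living or dead.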